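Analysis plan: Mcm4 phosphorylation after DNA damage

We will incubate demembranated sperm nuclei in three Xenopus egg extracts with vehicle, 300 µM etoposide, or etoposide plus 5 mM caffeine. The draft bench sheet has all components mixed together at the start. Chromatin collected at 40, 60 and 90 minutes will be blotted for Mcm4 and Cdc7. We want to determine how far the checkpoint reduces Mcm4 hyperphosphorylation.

We will instead add etoposide about 30 minutes after sperm, once microscopy confirms nuclear formation. Given immediately, it traps topoisomerase II on decondensing chromatin, stunts nuclei and lowers bound Cdc7 independently of the checkpoint. Cdc7 normally outpaces checkpoint-driven dephosphorylation, so losing Mcm4 hyperphosphorylation probably requires both effects. Caffeine rescue will therefore establish only that the checkpoint is necessary. If Mcm4 recovers without Cdc7, we will report the two effects separately. Because other laboratories' results are mixed, we will retain time-zero arms and compare nuclear size, Cdc7 and Mcm4 between schedules.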